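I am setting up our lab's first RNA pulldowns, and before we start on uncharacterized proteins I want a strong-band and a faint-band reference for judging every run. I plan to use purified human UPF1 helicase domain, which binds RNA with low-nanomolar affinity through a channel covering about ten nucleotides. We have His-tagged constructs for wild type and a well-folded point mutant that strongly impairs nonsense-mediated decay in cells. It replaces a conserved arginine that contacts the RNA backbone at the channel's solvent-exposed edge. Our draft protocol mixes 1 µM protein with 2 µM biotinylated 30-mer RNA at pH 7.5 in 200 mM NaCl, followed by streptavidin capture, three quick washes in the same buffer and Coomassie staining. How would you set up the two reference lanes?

Would wild type and mutant give me a strong and a faint band? Only if the mutation sharply reduces what stays on the beads. Failed decay in cells doesn't establish that, because UPF1 must also couple ATP hydrolysis to movement along RNA. Misfolding is excluded, but losing one exposed contact leaves most of the channel intact. Such a mutant can keep a near-wild-type band, though results on this differ between labs.

Would weaker binding even show? With RNA in excess, at least 2 − 1 = 1 µM remains free. For an illustrative dissociation constant of 5 nM, the bound fraction is about 1000/(1000 + 5), or 99.5%. A twentyfold weaker mutant still gives 1000/(1000 + 100), or 91%. Those bands would look alike.

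Could the salt and washes separate them? Possibly, since a faster-dissociating mutant would leak away. But quick washes and rebinding on RNA-rich beads may preserve it, and any faintness would depend on wash timing. Adding salt risks losing wild type too.

What can I control more predictably? Near saturation, recovery should follow protein input, so I can simply use less wild type. Would Coomassie detect it? For a domain of roughly 70 kDa, 100 µL at 1 µM contains 100 pmol × 70 ng/pmol = 7 µg. One-tenth of that, at an assumed 30% recovery, gives 700 ng × 0.3 = 210 ng, which should be faint but visible.

Would extra RNA strengthen the bands? Hardly, since the protein is already bound, and free RNA could compete with complexes for streptavidin.

I would therefore use wild type for both lanes, at 1 µM and 0.1 µM, each with 2 µM RNA and identical capture, washing and loading. I am confident these will differ clearly, though less sure of the faint band's absolute intensity, whereas the mutant risks giving a second strong band. My two precautions are to provide enough beads for all the RNA and to confirm that the faint band exceeds a matched no-RNA control.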